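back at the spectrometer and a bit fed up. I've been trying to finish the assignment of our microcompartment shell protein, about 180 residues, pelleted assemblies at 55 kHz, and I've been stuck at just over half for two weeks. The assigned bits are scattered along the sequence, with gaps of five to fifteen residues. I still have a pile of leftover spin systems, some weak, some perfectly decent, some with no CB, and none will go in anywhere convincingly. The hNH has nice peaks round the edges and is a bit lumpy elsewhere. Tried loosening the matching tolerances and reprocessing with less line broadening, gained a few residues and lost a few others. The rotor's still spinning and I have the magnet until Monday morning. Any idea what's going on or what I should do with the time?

My best bet is overlap in the middle of the hNH. When several residues share an amide position, 3Ds give you merged or mispaired spin systems that fit nowhere, and looser tolerances only add ambiguity. I'd spend the weekend on experiments that supply a second nitrogen or a fourth dimension.

First, take an hour to count hCANH peaks against the nonproline residues, and count Gly, Ala, Ser and Thr separately. That helps separate three causes:

1. If the count is about right and the leftovers cluster in the lumps, it's overlap. Record the 3D hNcocaNH and hNcacoNH pair, which links each amide directly to its neighbors' nitrogens. If those long transfers are too weak, use 4D hCACONH and hCOCANH with nonuniform sampling.
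2. If there are too many peaks, or leftovers nearly duplicate the carbon shifts of assigned residues, you probably have multiple conformations. That's plausible for shell proteins, whose subunits can pack inequivalently. Label the duplicates as second copies and remove them from the pool. A real cure means changing the assembly conditions.
3. If there are far too few, residues are missing through motion or, if the protein is deuterated, incomplete back-exchange. An INEPT spectrum reveals very mobile parts, and an hNH 15 to 20 K colder may recover loops. Gaps in the buried core point to exchange, which needs refolding in H2O or a protonated sample at 100 kHz.

Unless the count clearly says otherwise, test the first plane of the hNcocaNH for an hour or two, then give your chosen pair most of the time. Put what's left into hcaCBcaNH for the missing CBs, remembering that those with CA near 45 ppm are just glycines. Keep the original temperature, record in blocks with an hNH between them to track drift, and leave any cooling until last.

When you reassign, restore the tight tolerances and release the last residue or two of each fragment, since one wrong end can block a whole gap.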